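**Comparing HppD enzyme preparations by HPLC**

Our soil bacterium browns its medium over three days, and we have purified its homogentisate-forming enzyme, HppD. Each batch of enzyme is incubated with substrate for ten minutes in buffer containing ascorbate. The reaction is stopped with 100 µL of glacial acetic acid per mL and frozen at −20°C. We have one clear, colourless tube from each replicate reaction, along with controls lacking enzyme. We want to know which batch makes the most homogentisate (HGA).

Free HGA oxidizes readily, and its products polymerize into brown pigment. In a culture shaken for days, it can be nearly gone while the broth is still darkening, which is why cultures are sampled at first colour. These tubes, however, hold ten-minute reactions protected by ascorbate and then stopped with acid. There has been no long period of oxidation, and there is no onset of browning to catch. Measure the fixed endpoint as usual.

1. Thaw the tubes together and centrifuge at 16,000 × g for 10 min. This removes precipitated protein that could foul the column. The samples already contain acid, so add no more at this stage.
2. Dilute each supernatant threefold in 10 mM acetic acid and pass it through a 0.45 µm filter. This keeps it acidic and removes remaining particles.
3. Prepare fresh HGA standards in the same acidified buffer and dilute them in the same way, so that their peak areas are directly comparable with those of the samples.
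4. Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). Elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min, monitoring at 290 nm, where HGA absorbs.
5. Locate HGA using your standards. Expect it near 9 min, although retention varies between columns. Spike one sample with standard to confirm that the same peak grows.
6. Inspect the controls lacking enzyme, because substrate or buffer components could overlap the product peak.
7. Convert peak areas to the amount of HGA in each reaction. Divide by the reaction time and the mass of enzyme, so that batches of different concentration can be compared.

Rank the batches by these values. A small peak here can be read as low production, and the slow browning of the source organism gives no reason to change the schedule.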